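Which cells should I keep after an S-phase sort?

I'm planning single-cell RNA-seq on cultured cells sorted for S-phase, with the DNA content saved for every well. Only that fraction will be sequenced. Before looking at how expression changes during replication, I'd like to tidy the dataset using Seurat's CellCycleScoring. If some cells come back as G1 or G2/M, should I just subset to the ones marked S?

Subsetting on the S label is the usual cleanup, but it can throw away real S-phase cells. With CBMS1 mouse embryonic stem cells verified as S-phase by DNA and scored alone, you would lose most of the sample to G1 calls. The few S calls there pick out early S, and the few G2/M calls pick out late S. Human hTERT-RPE1 cells get fewer false G1 calls, though their late-S cells still read as G2/M.

How far this extends to other lines is uncertain, so plot your labels against the saved DNA values. Seurat's G1 means only that both scores were negative. If it turns up often among clearly mid-S cells, you are affected, and the first thing to try is assigning phase from DNA content.

For ordering within S, one option that works is sequencing DNA and RNA from the same cells. Estimate percentage replication from copy number against G1 controls, fit each gene's log expression against it with a generalized additive model, and validate the resulting markers independently in your cell type.

Keep every good-quality cell whose DNA says S.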